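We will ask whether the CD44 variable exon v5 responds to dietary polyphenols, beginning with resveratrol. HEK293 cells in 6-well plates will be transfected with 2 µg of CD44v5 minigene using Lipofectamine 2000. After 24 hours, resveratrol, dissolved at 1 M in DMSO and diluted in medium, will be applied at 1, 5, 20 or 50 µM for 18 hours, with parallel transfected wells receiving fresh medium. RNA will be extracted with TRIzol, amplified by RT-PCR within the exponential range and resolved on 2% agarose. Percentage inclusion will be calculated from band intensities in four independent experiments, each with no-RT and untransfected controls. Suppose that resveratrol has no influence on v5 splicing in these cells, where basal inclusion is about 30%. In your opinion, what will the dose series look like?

I start by asking what separates a treated well from its comparator, apart from resveratrol. The controls receive fresh medium without DMSO, so solvent rises with dose and does not cancel. DMSO can alter splicing, and that could pass for a dose response. But taking a 1 M stock to 50 µM is a 20,000-fold dilution, leaving 0.005% DMSO at the top dose and 0.0001% at the bottom. Solvent effects on splicing are generally a concern at tenths of a percent to a few percent, roughly a hundred times more than the highest exposure here. I don't expect a visible shift from it.

That stock does make me pause, since 1 M is about 228 mg/mL and may be hard to dissolve fully or dilute without precipitation. Undissolved material would lower the delivered dose, which would matter when claiming that resveratrol is inactive, but it would not create a trend. I would check that the stock and dilutions are clear. Even a 100 mM stock would contribute only 0.05% DMSO.

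Next I wonder whether the band ratio is equally trustworthy across doses. At 50 µM, resveratrol may slow growth or reduce minigene expression, but both isoforms are measured in the same lane, so a general fall in RNA divides out. The longer product binds more dye and may amplify less efficiently, yet within the exponential range that bias should be about the same in every lane. Selective loss of one isoform would be needed to move the ratio, and I see no particular reason to expect it.

I therefore expect a flat dose series, with about 30% inclusion in the medium controls and at 1, 5, 20 and 50 µM, scattered by roughly a few percentage points. Both bands might be fainter at the top dose, but their proportions should hold.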